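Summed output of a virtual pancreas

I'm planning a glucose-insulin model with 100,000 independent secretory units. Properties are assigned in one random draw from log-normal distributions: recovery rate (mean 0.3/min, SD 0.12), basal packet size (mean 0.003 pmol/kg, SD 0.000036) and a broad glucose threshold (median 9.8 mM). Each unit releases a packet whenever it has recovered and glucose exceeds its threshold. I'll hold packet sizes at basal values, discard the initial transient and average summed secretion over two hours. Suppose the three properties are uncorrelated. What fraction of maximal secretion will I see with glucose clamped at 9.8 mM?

Let's start with one unit under the clamp. If its threshold is above 9.8 mM, it stays silent. If its threshold is below, it fires every time it recovers, so its average output is its recovery rate times its packet size. How far glucose exceeds the threshold doesn't matter, because we have fixed the packet sizes and recovery doesn't depend on glucose.

Now we add them up. At maximal secretion every unit is active, giving about 100,000 × 0.3 × 0.003, or 90 pmol/kg/min. At the median threshold, half are active, however broad or skewed the distribution is. Since the properties are drawn without correlation, that half has the same average output per unit as the silent half would have.

Could a few outliers in our single draw distort this? Recovery rate has a coefficient of variation of 0.4 and packet size only 0.012, so neither has a tail heavy enough to dominate. Even a unit recovering at five times the mean supplies just 0.005% of maximal output. The sampling SD of the active fraction is the square root of 0.25/100,000, or 0.16 percentage points, and unequal outputs raise that only to about 0.17. Shifting the answer by even one point would take roughly six standard deviations. Two hours also covers about 36 releases from a typical unit, so partial cycles at the window's edges contribute very little.

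We should see 50% of maximal secretion, about 45 pmol/kg/min, with nearly all random draws falling between roughly 49.5% and 50.5%.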